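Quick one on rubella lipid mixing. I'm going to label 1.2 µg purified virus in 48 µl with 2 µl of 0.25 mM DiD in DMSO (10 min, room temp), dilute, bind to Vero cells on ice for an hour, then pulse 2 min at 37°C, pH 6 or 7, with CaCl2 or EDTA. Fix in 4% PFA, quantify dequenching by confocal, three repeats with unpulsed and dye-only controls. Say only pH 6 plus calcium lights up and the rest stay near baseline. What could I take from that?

DiD brightens when it spreads from a crowded membrane into a larger one, so I'd first check the loading. You have 10 µM dye, or 0.5 nmol, against very roughly a similar amount of viral lipid. Even partial incorporation should give self-quenching, but some dye will probably remain as aggregates that could transfer to cells. To explain your result, though, that transfer would need both acid and calcium within two minutes. DiD has no such intrinsic response, and a dark dye-only control given the same pH 6 plus calcium pulse addresses it directly. Fixation is shared by all samples, so it is also unlikely to create that pattern.

The other possibility is that the EDTA wells stay dark because virus or cells come off. With virus already bound and only a two-minute exposure, near-complete loss is unlikely, and missing cells would be obvious by confocal. Provided binding is done under the same conditions throughout, this is a minor concern. Staining for viral antigen on parallel coverslips would confirm retention.

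You could reasonably conclude that rubella lipid mixing with the cell membrane requires both low pH and calcium, with neither sufficient alone under these conditions. Prebinding on ice and the short pulse point to events at the plasma membrane, placing the calcium requirement after attachment and at or before hemifusion. That fits calcium helping the E1 fusion loops insert into the target membrane. The assay doesn't distinguish hemifusion from full pore opening, so to claim genome delivery you would need a matching acid-bypass infection experiment.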